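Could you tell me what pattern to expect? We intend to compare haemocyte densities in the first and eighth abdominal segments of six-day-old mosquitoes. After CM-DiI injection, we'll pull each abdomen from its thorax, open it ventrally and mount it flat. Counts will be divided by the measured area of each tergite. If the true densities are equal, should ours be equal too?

The segments differ in size, but dividing by area deals with that.

They also differ in what gets torn next to them. When preparation injures tissue that can then pick up the label, the resulting glare conceals targets locally, and can create a spatial pattern from nothing.

Pulling off the abdomen rips flight muscle beside segment one, while segment eight is far away. Expect the first to read lower, suggesting a preference for the rear that the cells don't have. I can't tell you by how much.

Torn flight muscle incorporates CM-DiI, which is why dissection reveals fewer first-segment haemocytes than viewing the same mosquito whole. The eighth segment gives similar counts either way, so do both segments intact. After 20 minutes of labelling at 27°C, cold-anaesthetise the animal, lay it back uppermost without squashing the thorax, and move the wings aside. Count through the dorsal cuticle within set boundaries, and leave the abdomen attached until you've finished.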